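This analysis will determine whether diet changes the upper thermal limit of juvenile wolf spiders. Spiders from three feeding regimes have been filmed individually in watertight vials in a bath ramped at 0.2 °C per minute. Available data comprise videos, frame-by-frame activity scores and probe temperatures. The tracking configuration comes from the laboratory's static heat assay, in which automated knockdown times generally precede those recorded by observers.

Scoring bias will be established separately for the ramp. Under the inherited threshold, overestimation will be considered more likely, because false detections after coma may outweigh undetected twitches. Each five minutes of delay would add 1 °C. As this expectation has limited support and may not extend to spiders, no fixed correction will be used.

Dead spiders will be recorded throughout an identical ramp to set a new noise threshold. Activity will be summed over 15-second intervals, reduced by that threshold and truncated at zero. Endpoints falling well after the collapse in activity will be inspected on video.

The principal validation will be manual scoring of a random subset from every diet. We will report automated minus manual limits and test the effects of method and its interaction with diet. Secondary outcomes will be total distance and last midline crossing, defined by body centre for both methods, with the number of spiders that never cross stated. Any limits lacking validation will be presented only as relative measures.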